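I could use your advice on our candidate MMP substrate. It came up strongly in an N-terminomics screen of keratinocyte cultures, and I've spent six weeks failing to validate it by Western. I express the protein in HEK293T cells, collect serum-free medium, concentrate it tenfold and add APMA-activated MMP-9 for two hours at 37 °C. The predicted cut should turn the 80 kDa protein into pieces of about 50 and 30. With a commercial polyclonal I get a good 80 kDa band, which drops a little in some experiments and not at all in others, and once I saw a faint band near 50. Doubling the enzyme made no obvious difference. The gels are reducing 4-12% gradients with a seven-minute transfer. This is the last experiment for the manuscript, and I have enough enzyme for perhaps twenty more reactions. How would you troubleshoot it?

My best bet is partial cleavage that your Western barely detects. N-terminomics can pick up a small cleaved fraction, a modest loss at 80 kDa is hard to see, and even a polyclonal may recognize the fragments poorly. I'd work through these in order.

1. Fix detection first, which costs no enzyme. Check where the immunogen lies relative to the cut. Rerun leftover digests with wet transfer onto 0.2 µm PVDF, alongside dilutions of uncut material to see whether 5 to 10% would be visible. That gives the detection limit only for intact protein. A fragment can blot much more weakly even with its epitopes intact, so a missing band is still inconclusive. Ideally, put different tags on the two ends, with the N-terminal one after the signal peptide, and score fragment appearance.

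2. The enzyme may be inactive or inhibited. Concentrating medium also concentrates TIMPs, which could swamp both doses you tried. Test a few nanograms on a fluorogenic MMP peptide, with and without your concentrate. Zymography won't answer this, because it separates off TIMPs and also detects proenzyme. If the medium inhibits, affinity-purify the substrate. If both are negative, activate a new aliquot with fresh 1 mM APMA, typically overnight at 37 °C.

3. The cut may need the keratinocyte setting. Glycosylation or binding partners could differ in HEK cells, or another protease could be responsible. Suspect this if active enzyme leaves purified substrate intact on a stained gel, and try keratinocyte-derived protein.

Then spend about six reactions on one decisive experiment. Use 1 to 2 µg of purified substrate at a 1:10 molar ratio of enzyme to substrate in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride and 0.05% Brij-35. Digest for 2, 6 and 18 hours, with overnight controls of enzyme plus substrate in 20 mM EDTA, enzyme alone, and substrate with APMA only. Read it by silver stain as well as Western, since fragments seen only by stain implicate the blot. If you get fragments, spike dilutions of that digest into denatured concentrate and blot as before, to learn whether your earlier Westerns could have detected them.

Save some of each reaction for targeted mass spectrometry. Enzyme-dependent appearance of the screen's neo-N-terminal peptide would validate the exact site, and could finish the manuscript even if the Western never cooperates.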